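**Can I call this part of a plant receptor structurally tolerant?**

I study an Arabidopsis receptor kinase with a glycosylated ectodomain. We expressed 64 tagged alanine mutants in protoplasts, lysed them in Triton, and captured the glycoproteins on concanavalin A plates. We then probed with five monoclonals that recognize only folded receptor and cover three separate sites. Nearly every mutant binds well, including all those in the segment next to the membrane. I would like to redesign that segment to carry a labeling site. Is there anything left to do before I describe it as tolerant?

**Accepted answer**

Yes, you need to run the panel on receptor that is still in cell membranes. The same folding criterion can flag very few mutants in captured lysate and many more in cells. Detergent may change epitope exposure, the lectin may select a subset of molecules, or excess reagent may mask partial losses. The cause is unsettled and the evidence is limited, so you have to check your own receptor.

1. Titrate lysate and antibodies into the linear range with wild type. Titrate separately for flow cytometry of fixed, permeabilized protoplasts, aiming for signal above five times background.
2. Stain the mutants, **especially those that passed the ELISA**. Retesting only failures cannot uncover anything the plates missed. If you have to sample, include conserved and buried positions in your segment.
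3. In both assays, compute 100 × (mutant − mock)/(wild type − mock). Put aside mutants whose tag signal is under about 40% of wild type.
4. Mark a mutant as possibly globally misfolded if all five antibodies fall under 50%.
5. Sort mutants into retained in both, impaired in both, and format-dependent. Use replicates to rule out scatter near the cutoff. Examine your segment separately, since good overall agreement can hide one discordant region.
6. Test discordant mutants for plasma membrane delivery or signaling. Cytometry can miss things too, and lost signaling shows that a residue matters without proving misfolding.
7. If you also want epitope candidates, look among unflagged mutants for binding under 25% with one antibody and over 75% with its noncompeting controls. Check any available structure for residues that merely support the site from behind.

If the segment retains binding in both formats, you have good support for tolerance of single alanine changes, although the labeled construct will need its own test. For now, write that the mutants retained antibody binding after solubilization and lectin capture.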